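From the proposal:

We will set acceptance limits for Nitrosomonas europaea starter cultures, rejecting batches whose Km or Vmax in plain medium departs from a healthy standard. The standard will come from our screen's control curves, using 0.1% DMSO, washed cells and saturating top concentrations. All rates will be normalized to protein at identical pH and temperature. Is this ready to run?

Reviewer's comment: Unequal biomass would be most people's concern, but normalizing to protein covers it. Mine is that "healthy" is defined by cells given an additive. A reference displaced towards the condition being detected makes that condition hard to see. Supposedly force-free controls for fluorescent tension sensors can similarly read as more stretched than the working sensor. If your solvent inhibits, weak batches could pass and good ones look abnormal.

DMSO at 0.1% can bring both parameters down by roughly 10% to a third, although growth looks normal. The reason is unknown and reports conflict, so please check locally. Run paired curves with and without DMSO on four independent cultures, and base the standard on the solvent-free fits. Admit screen controls only if the 95% intervals for both ratios meet a preset tolerance; a nonsignificant difference is insufficient.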